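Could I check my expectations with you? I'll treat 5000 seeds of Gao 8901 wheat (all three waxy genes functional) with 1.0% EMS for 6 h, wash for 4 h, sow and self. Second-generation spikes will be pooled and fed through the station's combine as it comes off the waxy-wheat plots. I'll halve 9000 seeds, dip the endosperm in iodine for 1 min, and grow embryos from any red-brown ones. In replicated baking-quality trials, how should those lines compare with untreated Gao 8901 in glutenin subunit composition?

Red-brown iodine staining indicates endosperm with almost no amylose. In hexaploid Gao 8901, this requires loss of Wx-A1, Wx-B1 and Wx-D1 together, since even one functional gene makes enough amylose to stain blue-black.

As a rough, generous estimate, EMS might knock out a given waxy gene in one of every 300 to 1000 first-generation plants. Among 5000 plants, that gives a handful to a few dozen single knockouts, which this screen would miss. Hitting all three in one lineage has a probability of a few in a hundred million at best, and only one in 64 of its selfed seeds would be triple homozygous. The expected number among 9000 seeds is therefore far below 0.001. A single mutation suppressing amylose across all three genomes is conceivable but also very unlikely.

The competing source is the combine, which has just harvested waxy wheat. Such machines retain grain in augers, elevators and sieves, often hundreds of grams or more. Even 100 g mixed into a 100 kg harvest is 0.1%, or about nine waxy seeds among the 9000 screened. Carry-over a hundred times smaller would still vastly outweigh true triple mutants. The iodine test would select these stray seeds efficiently, and their embryos would give true-breeding waxy lines that look like a successful result.

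Any red-brown lines will therefore almost certainly be volunteers from the waxy plots. Their glutenin subunits should match those wheats and will probably differ from Gao 8901, potentially at several loci, unless the varieties happen to share alleles. Baking differences could not be credited to EMS or to waxy starch alone. Before any trials, candidates should be compared with both sources by glutenin SDS-PAGE and DNA fingerprinting. Genuine Gao 8901 waxy lines, which should generally retain its subunits, require clean hand threshing, identification of single-gene nulls by protein or sequence screening, and crossing to combine all three.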